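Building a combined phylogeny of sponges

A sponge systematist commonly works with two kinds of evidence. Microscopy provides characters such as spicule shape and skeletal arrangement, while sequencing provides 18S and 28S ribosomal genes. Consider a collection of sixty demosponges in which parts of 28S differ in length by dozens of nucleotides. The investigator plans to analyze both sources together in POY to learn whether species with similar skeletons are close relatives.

The decisive choice is which nucleotides the program may move. Direct optimization selects an alignment and a tree simultaneously. When genes are merely divided at conserved motifs, their alignment can bend toward the skeletal tree and mask molecular conflict, even if all changes cost the same. Sequences may also be united just because their lengths are similar.

**Establishing homology.** Fit the sequences to secondary-structure models, working from close relatives outward. Resolve uncertain folds with Mfold or RNAalifold, and seek compensatory substitutions as confirmation of stems. Declare regions that are reliable across the whole collection prealigned, preserving their gaps, with equal costs and gaps as a fifth state.

**Delimiting the remainder.** Variable loops, stems that expand or contract, and slipped pairings each become an individual unaligned fragment. A variable stem tip belongs with its terminal loop because nucleotides shift between the two. Alternative structures and insertions on different helices require different fragments, since they are not homologous. Record the presence of a helix as a single character, and exclude the nucleotides of any novel helix lacking a counterpart.

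**Searching.** Analyze all partitions jointly, with skeletal characters at unit weight under equal costs. Other sequence costs apply only to ambiguous fragments. For each scheme, divide its molecular tree length by the equal-cost molecular length to obtain the morphological weight. Select the scheme minimizing (C − S)/C, where C is the combined length and S is the sum of the separate partition lengths. Present Bremer support, as fragment resampling is not equivalent to site resampling. Both ignore uncertainty in the alignment.

**Checking.** Compute trees for fixed positions, complete molecular data, and morphology individually. Repeat the joint search without constraints and, where available, with another skeletal matrix. The warning sign is the loss of strong molecular clades accompanied by morphology-dependent implied alignments. Lower unconstrained cost is expected and confers no preference.

These checks matter because the procedure rests on limited evidence of stability, with accuracy unproven. It requires dependable structural models, preserves any errors made in applying them, and leaves ambiguous regions exposed to morphology.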